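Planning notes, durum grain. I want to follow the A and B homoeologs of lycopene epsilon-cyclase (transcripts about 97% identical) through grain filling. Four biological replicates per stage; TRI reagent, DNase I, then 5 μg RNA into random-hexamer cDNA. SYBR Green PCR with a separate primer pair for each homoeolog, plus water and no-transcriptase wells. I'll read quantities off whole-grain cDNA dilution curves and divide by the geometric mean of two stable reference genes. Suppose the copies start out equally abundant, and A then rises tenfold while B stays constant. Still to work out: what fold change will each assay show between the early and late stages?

Let's start with what SYBR Green sees, which is any double-stranded DNA. It cannot tell A from B, so all our discrimination comes from the primers. Genomic DNA and primer dimers could add signal, but DNase, the no-transcriptase wells and the water wells cover those.

That leaves each pair copying the other homoeolog. Let's call its response to the wrong template c, relative to the right one. We start with one unit of each and finish with ten of A and one of B. The A assay then shows (10 + c)/(1 + c), and the B assay shows (1 + 10c)/(1 + c). With no discrimination at all, both would show 5.5-fold. Our whole-grain dilution curves would still look excellent, because they dilute both templates together, and the melting curves might be indistinguishable.

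How big is c likely to be? At 97% identity we have about one difference every 33 bases, and usually more in untranslated regions, so we can put mismatches at the 3′ ends of both primers. That typically delays the wrong template by roughly seven cycles or more, making c about 1% or less. At 1%, we get 9.9-fold for A and 1.09-fold for B. For B to show a misleading doubling, c would have to reach 12.5%, a delay of only three cycles, which would mean a poorly designed pair. Running each pair on cloned A and B templates will confirm the margin.

The unknown amounts of A and B in our standard cDNA cancel when we divide late by early within each assay, and the stable references correct for differences in input.

So we should expect about tenfold from the A assay and about onefold, meaning essentially no change, from the B assay.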